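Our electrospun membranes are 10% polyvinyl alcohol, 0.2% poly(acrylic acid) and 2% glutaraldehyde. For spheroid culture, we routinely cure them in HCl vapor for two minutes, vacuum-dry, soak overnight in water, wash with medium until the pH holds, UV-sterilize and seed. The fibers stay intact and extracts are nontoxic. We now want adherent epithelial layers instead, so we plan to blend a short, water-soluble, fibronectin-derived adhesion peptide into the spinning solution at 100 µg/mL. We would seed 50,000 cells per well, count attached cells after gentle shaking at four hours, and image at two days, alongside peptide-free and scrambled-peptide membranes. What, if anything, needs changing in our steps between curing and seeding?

I start with 100 µg/mL peptide in 10% PVA, so about 0.1% of the polymer mass, much of it inside the fibers. Two minutes of HCl vapor seems unlikely to cleave much of a short peptide, and vacuum drying won't remove it.

Does curing anchor it? Glutaraldehyde can react with peptide amines, but acid protonates those while promoting acetal formation with the vastly more abundant PVA hydroxyls. Any simple imines can also hydrolyze in water. Some peptide may be tethered, but I can't count on it.

Next comes the overnight soak. The fibers swell, and a small, soluble molecule has perhaps a few hundred nanometers to travel. Even with diffusion ten thousand times slower than in water, escape takes seconds to minutes. I therefore expect much of the untethered peptide to leave with the soak. Intact fibers and nontoxic extracts say nothing about that, and all three membranes could then look equally nonadhesive despite a perfectly good sequence.

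Could I just shorten the soak? The medium washes would still extract peptide, and I'd risk carrying over acid and glutaraldehyde. Peptide released after seeding couldn't anchor cells and might compete for their integrins. It needs a stable attachment, and the poly(acrylic acid) offers carboxyls for that. Later UV exposure is a lesser concern, since an RGD-type motif absorbs little at germicidal wavelengths.

I'd keep the cure, drying and soak, but move the peptide out of the spinning solution and couple it after the soak. That means activating the membrane with EDC/sulfo-NHS, rinsing, and adding peptide with a free terminal amine in amine-free buffer, with both controls taken through the same chemistry. Then I'd wash thoroughly, equilibrate with medium, sterilize and seed as before.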